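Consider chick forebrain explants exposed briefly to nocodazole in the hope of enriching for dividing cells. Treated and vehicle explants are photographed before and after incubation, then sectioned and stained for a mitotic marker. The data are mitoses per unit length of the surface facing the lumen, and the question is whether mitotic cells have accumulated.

N mitoses along length L give density D = N/L. If microtubule loss flattens the wall and extends L to sL, the same cells give D/s. In mouse cortex, s is roughly 1.2–1.3, so density falls about 20%, potentially concealing accumulation.

Multiplying by s cancels this dilution: corrected density = s × treated density. Obtain s by tracing the apical contour between fixed landmarks and dividing the treated after/before ratio by the vehicle ratio. Judge accumulation only afterward. Reports of expansion differ, so establish from your photographs whether chick tissue expands.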